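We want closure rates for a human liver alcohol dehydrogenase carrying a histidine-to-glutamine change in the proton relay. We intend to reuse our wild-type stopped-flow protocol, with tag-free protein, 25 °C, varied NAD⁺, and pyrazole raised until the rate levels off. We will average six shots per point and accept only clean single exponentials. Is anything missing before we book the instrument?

Best answer: You are timing one event through a later one, and your substitution could affect either. If an intervention hampers the later event, the earlier one gets the blame. Yeast researchers meet this when they follow membrane recycling by cleavage of a fluorescent tag: the chemical DTT triggers recycling but probably also inhibits cleavage, so its effect can look too weak.

Your equivalent of cleavage is deprotonation of bound pyrazole. A broken relay can make this first-order step limiting, and no concentration of pyrazole will speed it up. The traces would pass your quality test while understating closure, perhaps tenfold or more. Evidence across enzymes is thin, so check whether yours behaves this way.

Record tryptophan fluorescence, with excitation at 295 nm, using trifluoroethanol as a likely faster trap. Try 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, adjusting for your isoenzyme's affinities. Run pyrazole and the already ionized caprate too, with wild type alongside. Provided the traps bind after closure, they cannot change its rate constants. If they agree, keep your protocol. If they diverge, take the fastest, fit its progress curves globally, and report closing and reopening as model-dependent estimates.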